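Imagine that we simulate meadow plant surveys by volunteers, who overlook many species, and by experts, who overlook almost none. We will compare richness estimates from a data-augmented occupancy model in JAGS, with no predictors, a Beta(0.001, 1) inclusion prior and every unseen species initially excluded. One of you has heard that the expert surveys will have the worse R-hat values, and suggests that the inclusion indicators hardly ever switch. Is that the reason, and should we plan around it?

Yes, plan around it. In this setup, the worst R-hat values for richness come from surveys that miss little or nothing. Many expert fits will exceed 1.5, and the value can be infinite.

Your explanation is probably right, though it has not been established. It is also possible that R-hat overstates the trouble when richness barely varies.

You may be tempted just to run longer, but the problem can persist through 200,000 samples per chain with the final 50,000 retained. So whenever richness stays above 1.1, add a chain that begins with all the unseen plants included, and give it the same burn-in. Tabulate richness for each chain. Then check the community occupancy and detection parameters separately. They usually converge, which narrows down the trouble without removing it.

Don't award the volunteers the prize for calmer diagnostics, either. Once roughly 15–20% or more of the species are missed, estimates are wide and often too high.

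For our comparison, we will report the richness distribution and its R-hat where the community parameters converge and every chain rests near the observed count, leaving it only briefly. Where chains sit apart or reflect their starts, we will report the fit as stuck.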